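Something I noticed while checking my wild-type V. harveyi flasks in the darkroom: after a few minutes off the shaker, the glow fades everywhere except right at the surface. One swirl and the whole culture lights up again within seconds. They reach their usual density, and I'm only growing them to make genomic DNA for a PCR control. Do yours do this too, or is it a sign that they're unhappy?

That's normal for V. harveyi, and your cultures sound healthy. Luciferase needs oxygen to make light, and a dense culture uses up its dissolved oxygen very quickly once the shaking stops. Only the surface gets enough from the air to keep glowing. Swirling mixes oxygen back in, and because the enzyme is already there, the light returns within seconds. You may even see a brief, extra bright flash as it does.

A few minutes without shaking won't harm the cells or their DNA, so carry on with the prep. About 1 ml of a fresh overnight culture, pelleted and put through a standard Gram-negative extraction, will give you plenty for a PCR control.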